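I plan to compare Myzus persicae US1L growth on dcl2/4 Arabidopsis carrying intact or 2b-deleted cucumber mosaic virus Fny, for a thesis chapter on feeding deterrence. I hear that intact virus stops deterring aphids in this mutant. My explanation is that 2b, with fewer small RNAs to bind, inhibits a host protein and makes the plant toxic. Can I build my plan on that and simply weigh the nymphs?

Most people would start with weights, but both viruses slow growth in dcl2/4, while only the deletion virus deters feeding. Your explanation is possible. However, aphids might instead swallow more of a toxin that deterrence normally limits, and toxicity itself is only suggested.

Build a plan that needs neither explanation. Raise mock, intact and deletion treatments in Col-0 and dcl2/4 together, and verify titers. Alongside weighing, record phloem ingestion electrically and follow recovery on healthy Col-0. Base your chapter on which treatment matches intact virus in Col-0.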